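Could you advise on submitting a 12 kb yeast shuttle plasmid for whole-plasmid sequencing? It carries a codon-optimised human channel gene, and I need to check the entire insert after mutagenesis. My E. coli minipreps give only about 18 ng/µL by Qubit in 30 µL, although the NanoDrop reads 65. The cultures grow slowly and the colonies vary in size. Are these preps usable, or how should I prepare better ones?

They may be usable, but they're below the roughly 30 ng/µL many services request. Trust the Qubit, since NanoDrop also counts RNA and other contaminants. If a digest looks right, bead-concentrate and elute in 12 µL, which should give 30 to 40 ng/µL, then recheck and submit.

Slow growth and mixed colony sizes suggest the insert is toxic, so for fresh preps:

- Retransform into NEB Stable or Stbl3 and grow at 30°C.
- Pick several small colonies, since large ones often carry deletions.
- Harvest 10 mL, double the lysis and neutralisation buffers, and elute in 30 µL at 60°C.

Sequence two or three clones, checking read lengths for deletions or transposon insertions. Confirm any homopolymer indels by Sanger. If yields stay low, ask for rolling-circle amplification.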